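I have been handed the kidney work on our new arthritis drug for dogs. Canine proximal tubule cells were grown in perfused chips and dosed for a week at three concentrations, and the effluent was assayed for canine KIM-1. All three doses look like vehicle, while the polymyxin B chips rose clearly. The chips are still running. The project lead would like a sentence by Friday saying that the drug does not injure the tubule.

The only compound that has moved KIM-1 here is polymyxin B, which cannot validate a negative for ours. Release requires expression and shedding, and in human chips it can stay flat at ten times a concentration that kills cells. That evidence is thin, so I will check our dog cells directly. I will stain every group with calcein AM, ethidium homodimer-1 and Hoechst, count dead cells per chip, and measure drug and metabolites in inlet medium, effluent and lysates by LC–MS/MS. Until I have both viability and exposure, my sentence is that injury remains undetermined.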